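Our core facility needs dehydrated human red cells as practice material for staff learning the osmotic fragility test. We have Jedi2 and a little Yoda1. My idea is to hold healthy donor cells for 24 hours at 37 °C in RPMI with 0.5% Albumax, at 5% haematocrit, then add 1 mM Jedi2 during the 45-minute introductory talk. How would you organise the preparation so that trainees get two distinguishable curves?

Start the Jedi2 treatment many hours before the session. At 1 mM in this medium it dehydrates cells with a delay like that of 1 µM Yoda1, which takes about 6 hours to show. After 45 minutes, your trainees should expect overlapping curves.

Rehearse once, collecting treated and vehicle cells together at 45 minutes, 6 hours and 24 hours. Dehydrated cells lyse at lower tonicity. To confirm a late shift, weigh pellets before and after a night at 80 °C and measure their ions by flame spectroscopy. Water should fall, with more potassium lost than sodium gained.

Save the Yoda1 for a positive control. Incubate fresh, washed cells at 2.5% haematocrit with 1 µM Yoda1 or DMSO for 30 minutes at 37 °C in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. This checks the assay, though not your Jedi2 stock. How quickly Jedi2 works in saline is still unsettled, so don't count on that shortcut.

For the class, use whichever late time separates the curves better in rehearsal.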